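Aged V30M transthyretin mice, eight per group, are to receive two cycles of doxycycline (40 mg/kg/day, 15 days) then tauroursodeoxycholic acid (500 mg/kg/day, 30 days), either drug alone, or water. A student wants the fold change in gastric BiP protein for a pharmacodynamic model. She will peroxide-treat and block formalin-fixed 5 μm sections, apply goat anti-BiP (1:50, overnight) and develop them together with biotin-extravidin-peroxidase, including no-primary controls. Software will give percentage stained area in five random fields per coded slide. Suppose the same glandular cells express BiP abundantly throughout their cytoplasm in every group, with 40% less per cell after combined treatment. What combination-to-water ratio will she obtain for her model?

The true protein ratio is 0.60, so the question is whether the measurement preserves it. Percentage stained area classifies each pixel as above or below a threshold. Here the same cells contain BiP throughout the same cytoplasm in every group, and an abundant protein reduced by 40% will generally remain well above that threshold. Overnight antibody incubation and amplified peroxidase detection compress the difference further, because chromogen deposition tends to plateau in strongly positive cells. A few marginal pixels may disappear, but a ratio of 0.60 would require 40% of the positive area to become negative. Raising the threshold could produce that, although the ratio would then reflect the chosen setting.

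The detection reagent also has a second target. Extravidin binds endogenous biotin, which is present in mitochondria-rich gastric parietal cells and is not removed by peroxide or ordinary protein blocking. This could add positive area to both groups. It is often modest after formalin fixation without heat retrieval, however, and the no-primary controls would reveal it. Clean controls would still not make area proportional to protein.

Five fields will contain varying amounts of gland, lumen and muscle, but random selection, coding and simultaneous development make this a source of scatter, with little reason to expect a false treatment difference.

She will most likely obtain a ratio close to 1.0, perhaps slightly below, and her model would wrongly infer little or no effect. She should measure the fold change by immunoblot within a verified linear range, normalised to total protein, or by a validated ELISA, using consistently dissected glandular stomach frozen at collection. That should approach 0.60 if these cells supply most of the BiP. The sections remain useful for showing which cells express it.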